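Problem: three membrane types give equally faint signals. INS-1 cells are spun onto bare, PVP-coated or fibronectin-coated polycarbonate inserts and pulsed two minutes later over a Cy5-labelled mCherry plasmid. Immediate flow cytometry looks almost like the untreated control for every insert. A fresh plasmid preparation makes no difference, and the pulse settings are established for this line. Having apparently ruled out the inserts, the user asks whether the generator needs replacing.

Such data arise when all the surfaces tested share one weakness. Cells pressed down by a centrifuge have had almost no time to attach, and probably leave gaps around the pores that weaken the electric field across the cell membrane. None of these three materials can be relied on after two minutes. Their agreement therefore does not clear the inserts, because the comparison lacks a surface expected to work.

1. Make that positive control by depositing about 12 nm of alumina on polycarbonate at 90 °C, using atomic layer deposition. Choose 200 nm nominal pores and about 0.6% porosity. Avoid moving to 300 nm pores, which are harder on the cells.
2. Load the alumina and existing inserts with about 2,700 cells/mm², and centrifuge for one minute at 200g.
3. Place each on labelled plasmid at 0.2 mg/ml in water, keeping the two-minute interval identical for all of them.
4. Deliver 200 µs pulses of 28 V at 40 Hz in two 40-second trains, with a 0.5 mm electrode gap. Prepare untreated and DNA-free pulsed samples too.
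5. Measure Cy5 immediately. A dramatic rise on alumina identifies the surface as the fault. Investigate the generator and contacts if alumina also fails.
6. Watch spare inserts for about five hours. Expect separate, spreading cells on alumina and clumps on bare or PVP-coated polycarbonate.
7. Replate a counted number of pulsed cells, and record mCherry and total cell number after 48 hours. Good delivery can bring cell loss that viability staining misses. If the DNA-free sample is spared, test less plasmid.

The coating narrows pores by about 24 nm, but wider alumina-coated pores also deliver well, so buying finer uncoated inserts is no substitute. The sealing explanation is indirect, and evidence against fibronectin at short delays is limited, so confirm the ranking on separate days. Fibronectin remains useful when cells have hours to attach.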